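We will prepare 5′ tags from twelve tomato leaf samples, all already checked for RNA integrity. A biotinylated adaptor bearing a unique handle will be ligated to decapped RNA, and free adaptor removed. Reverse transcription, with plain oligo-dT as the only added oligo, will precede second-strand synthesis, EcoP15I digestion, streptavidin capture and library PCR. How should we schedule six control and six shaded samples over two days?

Degraded starting RNA is the usual worry, but every sample has been checked.

The plan does put a copying enzyme beside an unprotected primer, and enzymes can extend unintended substrates into false products. In template-switching libraries, a plain primer can give byproducts, possibly through switching at its free end, so it is given 5′ biotin-TEG too. That reaction needs a switching oligo. Your handle is attached beforehand and the excess removed, so there is none, and no primer trial needs scheduling.

1. Keep the plain oligo-dT primer.
2. Randomly assign three control and three shaded samples to each day.
3. Use the same reagent lots throughout.
4. Sequence all twelve together, and include preparation day in the analysis.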